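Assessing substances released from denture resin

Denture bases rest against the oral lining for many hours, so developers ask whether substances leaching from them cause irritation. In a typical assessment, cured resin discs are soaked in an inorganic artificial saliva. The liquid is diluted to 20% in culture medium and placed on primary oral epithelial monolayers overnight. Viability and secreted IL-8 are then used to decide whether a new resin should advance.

The soaking liquid needs its own assessment before the resin can be judged. Salts-only saliva at this strength can multiply epithelial IL-8 by ten or more while leaving viability intact. Against medium alone, a harmless resin could look irritating. Against a strongly stimulated blank, an irritant could be missed.

Prepare saliva without discs and apply it at 1, 2.5, 5, 10 and 20% for the intended exposure time. Measure supernatants neat, 1:5 and 1:25 to keep readings in range. Express each blank as a multiple of the medium control, and adopt the largest percentage within a tolerance already set from control variability.

Should every level fail, soak the discs in medium or move to three-dimensional oral tissue, which seems much less prone to this IL-8 response. Every new recipe, model or cytokine needs fresh blanks.

Test resin doses at one total saliva percentage, dividing each result by its matched blank. Because supporting evidence is sparse and may not transfer between media, include several donors and a known inflammatory stimulus. Viability-only work can generally retain the saliva.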